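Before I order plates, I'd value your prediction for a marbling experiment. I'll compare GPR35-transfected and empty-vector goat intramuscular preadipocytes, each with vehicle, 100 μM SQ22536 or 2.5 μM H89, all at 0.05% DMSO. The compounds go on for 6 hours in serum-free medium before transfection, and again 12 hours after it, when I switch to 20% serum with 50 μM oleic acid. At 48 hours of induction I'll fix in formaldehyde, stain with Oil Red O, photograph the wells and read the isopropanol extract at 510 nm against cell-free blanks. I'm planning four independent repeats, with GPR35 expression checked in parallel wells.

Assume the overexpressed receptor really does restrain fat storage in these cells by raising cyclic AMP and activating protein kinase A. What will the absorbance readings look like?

I'd expect the lowest absorbance in the GPR35 wells with vehicle, clearly below empty vector with vehicle. Both SQ22536 and H89 should bring the GPR35 readings back up towards their matching empty-vector controls, and the photographs should show red droplets returning.

Following the pathway through, the receptor raises cyclic AMP, protein kinase A becomes more active, and the cells store less lipid, so there is less dye to extract. SQ22536 interrupts that at adenylyl cyclase and H89 at the kinase. The pretreatment alone wouldn't do much, since it comes before the receptor is made, but your second dose covers the period when receptor expression rises and the cells take up oleate. The rescue may be partial, as neither dose guarantees complete inhibition.

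Could the compounds shift staining by themselves? They might, since the cells have basal cyclic AMP signalling and H89 also inhibits other kinases. But your empty-vector cells get the same compounds and the same DMSO, so a general effect on growth or lipid storage would show up there too. It wouldn't readily explain a rise that is much larger in the GPR35 cells.

So the comparison I'd make across your four repeats is the gap between GPR35 and empty vector within each treatment. It should be widest with vehicle, and narrower or gone with either inhibitor. Go ahead and order the plates.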